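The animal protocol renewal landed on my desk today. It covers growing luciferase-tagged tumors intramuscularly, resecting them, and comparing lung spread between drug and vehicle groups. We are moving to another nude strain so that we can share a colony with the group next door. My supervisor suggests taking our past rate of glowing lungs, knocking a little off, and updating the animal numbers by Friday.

Knocking a little off assumes that the camera will still see most deposits. But if the new host keeps them small, it could see none, even with just as many mice affected. Ewing sarcoma in BALB/c nudes can behave this way, with dark lungs despite micrometastases in over half the controls. No group size repairs that.

I will therefore write in histological incidence as the endpoint and the basis for power. Every lung gets imaged, fixed and read on evenly spaced H&E sections, with lesion size recorded separately. If I assume 60% in controls and 20% on drug, I need about 23 evaluable mice per arm for 80% power at two-sided 5%.

Those rates are placeholders. Findings differ between labs, and our line may image perfectly well. I will request about ten untreated pilot mice, resect at our usual volume, and see what fraction of the histology-positive lungs glow. Their histological incidence will guide the final numbers. Should my supervisor insist on imaging, we ought to stay with our present strain.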